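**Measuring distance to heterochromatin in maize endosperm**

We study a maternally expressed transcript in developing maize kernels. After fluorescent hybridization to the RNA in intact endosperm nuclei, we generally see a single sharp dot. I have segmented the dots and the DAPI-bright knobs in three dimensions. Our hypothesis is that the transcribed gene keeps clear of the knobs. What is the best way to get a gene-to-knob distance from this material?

**Accepted answer**

A dot forms wherever enough target RNA gathers. That may be at the gene, where transcripts are being made, or somewhere they accumulate after release. Both can look sharp and recur in every preparation, and the two places can be micrometres apart. So far you have RNA-to-knob distances, with gene position undetermined. You need to see the RNA and its locus in the same nucleus.

1. Hybridize a biotinylated probe to the RNA in undenatured, 3D-preserved nuclei. Develop with tyramide so that the signal withstands denaturation. Include an RNase control and, if possible, a transcript known to remain at its gene.
2. Permeabilize again briefly, denature, and hybridize a locus DNA probe in a second colour.
3. Collect confocal stacks and keep nuclei with all copies visible. Endosperm is triploid, so look for three.
4. Convert coordinates to micrometres and calculate d = √(Δx² + Δy² + Δz²) between each RNA centre and the closest DNA centre.
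5. Set a cutoff suited to your resolution. Three z-steps of 0.3 µm give 0.9 µm. Confirm that the control transcript passes.
6. Report the distribution of d and the fraction of dots at a locus. Tally nuclei with several dots separately. Dots at different loci suggest several active copies, whereas remote dots or beaded trails suggest released RNA.
7. If dots consistently adjoin a locus, let the RNA identify the active copy and measure from its DNA signal to the knob.
8. If many are remote, stop using this RNA as a marker. Assigning each dot to the closest copy would only be guessing its origin. Try a tightly linked gene with independently established imprinting, and validate its transcript the same way.

The evidence for displacement is narrow, resting on H19 in fetal pig muscle. Your transcript may behave well, and your own distances will tell you.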